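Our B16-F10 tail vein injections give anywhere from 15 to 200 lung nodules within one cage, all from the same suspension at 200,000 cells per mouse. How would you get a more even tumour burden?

My best bet is variable delivery into the vein, followed by cells settling or clumping during the session.

Warm the mice for five to ten minutes, then inject 200 µl slowly through a fresh 27 to 30G needle. The vein should clear without resistance. A bleb or back pressure means a partial dose, so score every injection and replace failures before randomising.

B16 cells settle within minutes, so mix gently before every draw and load one dose at a time. Clumps seed more efficiently than single cells. Harvest at 50 to 70% confluence with brief trypsinisation, quench, wash twice in calcium- and magnesium-free HBSS, and filter at 40 µm before counting. Aim for over 90% viability, keep them on ice, and prepare a fresh batch if injections take much over 45 minutes.

To separate these causes, plot your existing counts against injection order. A decline suggests dying cells, a pattern within each syringe suggests settling, and random lows, especially with tail tumours, suggest misses. Isolated highs point to clumps.

Try five mice with one experienced injector before the next study, and alternate treatment groups when you inject it. Two- to threefold variation is common even with good technique. If yours stays much wider, luciferase-expressing cells let you check lung delivery by imaging within a couple of hours, although the reporter can add immunogenicity.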